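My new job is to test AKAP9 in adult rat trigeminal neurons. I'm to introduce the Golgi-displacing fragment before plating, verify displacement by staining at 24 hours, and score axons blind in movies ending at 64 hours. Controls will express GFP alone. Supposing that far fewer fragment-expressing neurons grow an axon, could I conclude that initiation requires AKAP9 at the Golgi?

I would be validating the tool on the first day and trusting it on the third. Injury from a continuously made protein can mount in between, then impersonate the effect I'm after. Something similar complicates nerve tracing: a lethal vector-encoded protein seems to spread between neurons, possibly because dying terminals leak the vector, and a harmless reporter control never reveals the problem.

My GFP control likewise says nothing about the fragment's harm. If expressing neurons die, I'll count them as failures and overstate the requirement. So I couldn't draw that conclusion yet.

In adult rat dorsal root ganglion neurons, the fragment is fine at 24–36 hours but too damaging for long movies. There, marked CRISPR knockout lowers AKAP9 by 48 hours and blocks initiation through 64. Trigeminal neurons may behave alike, but I need to check. I'll compare fragment, BFP-marked knockout and non-targeting guide for survival to the last frame, and stain for depletion at 48 hours. If knockout neurons survive normally yet stay axonless, that supports a need for AKAP9. Since knockout removes it everywhere, I'll use short fragment experiments to support the Golgi's involvement.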